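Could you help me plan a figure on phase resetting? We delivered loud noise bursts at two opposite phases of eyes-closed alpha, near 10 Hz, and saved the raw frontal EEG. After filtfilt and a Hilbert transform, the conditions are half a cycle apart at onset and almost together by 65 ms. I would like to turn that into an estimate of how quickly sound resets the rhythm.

First establish whether there is a reset to measure. Because filtfilt draws on future samples, later evoked activity can merge your conditions even with perfect onset phases.

Recompute from raw windows ending at 65 ms: Fourier transform, zero negative frequencies, double positive ones, multiply by a causal 7.5–12.5 Hz filter's complex response, invert, and read the final angle. Expect near opposition, although filter lag means this cannot exclude resetting.

Next, add the average response to randomly timed bursts to muted, phase-targeted trials, and run both analyses. If filtfilt merges those too, your convergence cannot establish a reset speed.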